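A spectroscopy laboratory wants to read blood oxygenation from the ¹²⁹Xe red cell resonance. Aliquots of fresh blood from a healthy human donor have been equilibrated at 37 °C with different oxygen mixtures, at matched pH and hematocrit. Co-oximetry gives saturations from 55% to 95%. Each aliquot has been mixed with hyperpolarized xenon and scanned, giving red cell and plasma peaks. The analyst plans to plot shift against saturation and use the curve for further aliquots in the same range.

The calibration follows from what xenon experiences inside a red cell. Each atom samples many hemoglobin environments quickly, so the cell gives one resonance at an averaged frequency. Binding oxygen changes those environments. With other conditions fixed, the frequency therefore depends on the oxygenated fraction S, and we can write the red cell shift as f(S). In human blood, f rises with S.

A measured position also contains any reference error e. The red cell reading is f(S) + e, and the plasma reading is p + e, where p is nearly independent of oxygenation. Their difference, D = f(S) − p, cancels the error and leaves a function of saturation.

This argument fails if the peak moves while S stays fixed. That appears to happen in pigs breathing high oxygen, whose shift keeps falling after arterial saturation and needs its own calibration against oxygen pressure. These aliquots, however, are human blood at 55% to 95% saturation. The human relationship applies and S varies widely, so the analyst's plan is sound.

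1. Fit both peaks in each spectrum with the same model, taking starting values from the observed positions.
2. Subtract the plasma position from the red cell position to obtain D.
3. Pair D with the saturation of that aliquot, measured as close to the scan as possible, since mixing with xenon can alter oxygenation.
4. Fit a smooth, increasing curve to D against S. Allow curvature, because the averaging argument does not guarantee a straight line.
5. Leave out each interior calibration point in turn, refit, and compare its predicted saturation with co-oximetry.
6. For an unknown aliquot, measure D and read S from the curve. The uncertainty in S is approximately the uncertainty in D divided by the local slope, combined with the calibration error.

Use the curve within the measured saturation range and under the same sample conditions.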